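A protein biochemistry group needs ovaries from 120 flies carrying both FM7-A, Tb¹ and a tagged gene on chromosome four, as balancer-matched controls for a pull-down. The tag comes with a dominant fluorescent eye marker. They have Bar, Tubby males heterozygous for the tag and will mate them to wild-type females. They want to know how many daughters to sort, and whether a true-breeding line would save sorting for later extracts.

Sorting 240 would suffice on average if transmission and survival were equal. Neither can be assumed, because FM7-A is a translocation between the X and the fourth.

1. Write the father in full as Ts(1)/Y; Ts(4)/tag. Ts(1) bears Bar and Tubby. Ts(4), which is unmarked, joins a whole fourth to the rDNA and roughly 25–30 X-tip genes. He cannot live without it.

2. Follow his sperm. Daughters come from sperm bearing Ts(1). Let a share t of these carry the tag, leaving 1 − t with Ts(4).

3. Apply survival. Tagged daughters normally lack Ts(4) and have a single X tip. If their relative survival is v, the two classes stand in the ratio tv to 1 − t. The tagged fraction is thus p = tv/(tv + 1 − t), and obtaining N requires about N/p daughters.

4. Make a first guess. With t = 0.5 and v roughly one half, p is one third, so 120 tagged females require about 360 daughters. That survival figure is loose and includes ordinary balancer costs, and t is unmeasured. Because rDNA mediates X–Y pairing, Ts(4) might segregate away from the Y and make tagged daughters far scarcer.

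5. Let a pilot cross set the scale. Score the sexes separately, calculate a binomial confidence interval for p among daughters, and divide 120 by its lower limit.

6. Reconsider the permanent line. Two tagged fourths exclude Ts(4) and kill balancer males. Either supply the tip with Dp(1;f)1187, or move both experimental and control lines to FM7c before making the tag homozygous.

7. Verify a replacement balancer. Cross females carrying it to males homozygous for a recessive fourth marker, then backcross the balancer daughters. An intact balancer gives the marker in about half its balancer sons. The translocation gives essentially none, although marked balancer daughters appear.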